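"More T cells in the lymph node, so no suppression." That sounds sensible, and it can be wrong. Regulatory cells probably detain the responders they suppress, whereas responders in control mice move out. A head count tells you about production only when you know who has left.

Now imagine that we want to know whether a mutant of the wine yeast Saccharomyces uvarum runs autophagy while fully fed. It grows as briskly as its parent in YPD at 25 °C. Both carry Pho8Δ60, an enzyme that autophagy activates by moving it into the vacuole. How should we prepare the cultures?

We're taking another head count, and steady losses will make it undersell production. Our responders are active enzyme molecules, and their way out is into daughter cells. Even with both strains growing alike, a real difference could sink into background.

In baker's yeast, active mutants can indeed look normal in YPD, probably from dilution, while starvation controls work beautifully. The answer there is 200 mM hydroxyurea, which stops division and leaves TORC1, the brake on autophagy, engaged. In our species we can only suspect as much. So pilot that dose, checking that division stops, TORC1 stays active and the parent's signal stays put. Then compare arrested strains at four and eight hours before you believe a negative.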